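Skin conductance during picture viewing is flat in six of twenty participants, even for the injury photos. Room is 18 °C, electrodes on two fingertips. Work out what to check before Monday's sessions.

The cold room is the likeliest cause. At 18 °C, fingers cool and sweat responses shrink, and six flat records in twenty is more than the roughly one in ten expected from natural nonresponders. Bring the room to 22 to 24 °C and allow ten to fifteen minutes to acclimatise.

Next comes electrode contact. Check for dried or expired electrodes, use isotonic skin conductance paste rather than ECG gel, and attach them five to ten minutes before recording. Hands should be rinsed in warm water, without soap or alcohol. Then check that the gain can resolve responses of 0.01 to 0.05 µS.

The six raw traces should help separate these. A level near zero or a perfectly straight line suggests a connection or range problem, while a low, drifting level suggests cold hands or a true nonresponder. See whether they cluster by date, experimenter or electrode batch.

Before Monday, test the setup on a colleague with a sharp, deep breath, which should produce a rise within about three seconds. Repeat this with every participant. If it fails, warm the hand, replace the electrodes and try the palm. Anyone still flat can be logged as a nonresponder under a rule fixed in advance, noting any anticholinergic medication. If breaths produce responses but pictures don't, check the event markers and scoring window.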